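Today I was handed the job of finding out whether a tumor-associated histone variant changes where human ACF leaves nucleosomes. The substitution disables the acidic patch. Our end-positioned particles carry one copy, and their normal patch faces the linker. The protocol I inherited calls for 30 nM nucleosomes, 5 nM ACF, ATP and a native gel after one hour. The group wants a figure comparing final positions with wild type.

What would a centered band tell me? These octamers should continue past the middle toward the far end, but with six nucleosomes per ACF, leaving the center could take days. At one hour I could wrongly call the variant normal.

I'll extend sampling to 4, 17, 48 and 90 hours and run 75 nM ACF beside it, starting at 15 seconds. I'll call a position final only when widely spaced late lanes agree and resemble that excess-enzyme reaction. The schedule comes from qualitative fly ACF evidence, so I'll trim it if my pilot shows human ACF is faster.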